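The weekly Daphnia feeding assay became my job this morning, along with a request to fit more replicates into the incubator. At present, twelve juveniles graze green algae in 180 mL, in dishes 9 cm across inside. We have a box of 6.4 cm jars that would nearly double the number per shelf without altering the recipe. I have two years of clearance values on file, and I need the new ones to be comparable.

The same 180 mL will stand twice as deep in those jars, at 5.6 cm instead of 2.8 cm. That takes the depth-to-diameter ratio from about 0.3 to nearly 0.9. I should expect around twice as much resting, slower swimming and lower clearance. On our chart, it could look as though the culture had deteriorated the week I took over.

Checking oxygen and algae-only blanks would give me false comfort, because both can stay unchanged while the animals eat less. My first choice is therefore to keep the dishes and ask for another shelf.

If we must switch, I will first run both shapes on one day, each with six grazed vessels and six blanks, sharing a size-matched cohort, food batch and mixing schedule. Clearance per animal will be 180 × ln(Cc/Cg)/(12t), with final blank density Cc, final grazed density Cg and t in hours. I need that direct measurement, since the swimming explanation rests on correlation and cannot supply a correction factor. I will then start a separate baseline for the jars and record depth and diameter with every run.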